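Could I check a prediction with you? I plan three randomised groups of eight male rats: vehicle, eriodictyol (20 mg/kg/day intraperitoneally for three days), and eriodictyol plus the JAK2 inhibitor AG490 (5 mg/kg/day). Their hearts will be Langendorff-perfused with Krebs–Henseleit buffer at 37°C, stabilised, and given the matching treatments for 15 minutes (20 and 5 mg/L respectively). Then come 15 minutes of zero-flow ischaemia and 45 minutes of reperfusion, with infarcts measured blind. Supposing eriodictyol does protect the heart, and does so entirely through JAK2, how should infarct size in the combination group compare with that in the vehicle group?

If all of eriodictyol's protection passes through JAK2, blocking that kinase should remove the benefit and leave the heart with its ordinary ischaemic injury. Your perfusate contains about 17 μM AG490, a reasonable inhibitory concentration, and it is present up to the onset of ischaemia. Incomplete blockade would leave some protection, but nothing in the dosing makes that the expected outcome.

The main question is whether AG490 worsens injury by itself, through off-target effects or by removing baseline JAK2 protection. To mimic full reversal, it would have to add about as much infarction as eriodictyol prevents. That is possible, but JAK2 signalling matters chiefly when a protective stimulus recruits it, and your buffer-perfused hearts have no circulating cytokines and receive no deliberate preconditioning. At this moderate dose, I would expect any independent effect to be small. Your three groups can't verify that, so an AG490-only group would be needed to argue in reverse, from the infarct sizes to the mechanism. It doesn't alter the prediction under your premise.

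I would expect the combination group's infarcts to be about the same size as the vehicle group's, with both larger than those after eriodictyol alone. An intermediate value would suggest incomplete inhibition, while infarcts clearly larger than vehicle would suggest that AG490 causes harm or removes endogenous protection.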